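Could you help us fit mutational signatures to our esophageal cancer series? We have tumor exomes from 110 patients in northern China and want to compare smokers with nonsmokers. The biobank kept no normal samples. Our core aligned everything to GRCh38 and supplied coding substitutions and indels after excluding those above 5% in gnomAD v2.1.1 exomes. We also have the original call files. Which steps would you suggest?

Start again from the original calls. Your core's release can lack even very common alleles, and those inherited variants would be fitted as though tumor processes had made them.

1. Normalize and reannotate with current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Chinese panel. Exclude anything whose ancestry-matched frequency tops 5% in any source. Record absence as unknown. This is the most important change.

2. Measure the release effect on identical calls as 100 × (new removed − old removed) / old removed, separately for substitutions and indels. An overall gain of tens of percent is plausible, although it has not been widely tested.

3. Review quality flags and allele numbers behind added exclusions, because some may be real mutations. Check frequently shared survivors in another Chinese resource.

4. Flag variants for which more than half of carriers have allele fractions of 40–60%.

5. Fit signatures with and without flagged variants, and see whether the smoking comparison holds.

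Rare inherited variants will remain, so treat the signatures as provisional without matched normals.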